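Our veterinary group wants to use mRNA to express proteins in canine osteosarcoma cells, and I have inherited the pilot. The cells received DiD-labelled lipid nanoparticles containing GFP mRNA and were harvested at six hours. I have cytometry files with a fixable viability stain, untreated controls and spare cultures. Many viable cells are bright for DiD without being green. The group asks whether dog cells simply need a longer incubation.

Before recommending a longer wait, I need to know whether those cells are healthy. Lipid nanoparticles can quickly produce injured cells that hold plenty of label and hardly express. A fixable dye may pass them; with eFluor 450, roughly half can slip through. That figure rests on narrow evidence from human cells, so I must test our line and dye.

My first plot will put the DiD-positive, GFP-negative singlets back onto forward versus side scatter. A separate cloud left of the untreated cells, at similar height, would worry me.

Next I'll dose the spare cultures and stain them unfixed with 5 µg/mL propidium iodide and titrated Annexin V in calcium-containing binding buffer. After 15–30 minutes in the dark at room temperature, I'll dilute with buffer and acquire without washing. A matching aliquot gets our fixable dye. Heat-killed cells cannot tell me whether it detects this injury.

If the non-green cells have low forward scatter and take up these stains, I'll report them as damaged, with their frequency, uptake and expression. If they are unstained and in the main cloud, a longer incubation is worth trying.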